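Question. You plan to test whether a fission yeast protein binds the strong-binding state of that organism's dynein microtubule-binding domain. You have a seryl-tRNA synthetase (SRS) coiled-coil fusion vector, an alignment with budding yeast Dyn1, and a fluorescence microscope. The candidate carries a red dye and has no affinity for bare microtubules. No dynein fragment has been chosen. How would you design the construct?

Model answer. Direct binding of the candidate to microtubules is the usual concern, but this candidate has none. The harder matter is that a domain governed by a coiled coil must be cut out and mounted on another one. The mounting dictates which residues face each other along the helices, and that pairing is transmitted to the domain. Choosing boundaries therefore means choosing a conformation.

In dynein the governing helices are the stalk. For budding yeast, a 3019–3309 fusion has the 85:82 register, while 3015–3309, only four residues longer, behaves as the weak 89:82 form and can partly conceal a partner interaction. Fission yeast dynein shares this architecture, so a similar false negative is a reasonable suspicion, although neither the residue numbers nor the affinities can be assumed to transfer.

I would model the construct on the budding yeast graft, which binds microtubules about ninefold more tightly than the weak fusion. Using the alignment, I would locate the equivalent of Dyn1 3097–3220 and place it between 23 residues of SRS's outgoing helix and 29 of its return helix, with no linkers. In case the candidate touches the stalk, I would also make the equivalent of 3019–3309, with cysteines matching K3077C and A3250C, confirm that the disulfide forms, and keep it unreduced.

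Finally, I would measure the microtubule Kd of each beside a counterpart of 3015–3309. If the designs transfer, both should bind clearly more tightly than that counterpart. Only a construct that passes would go into the partner assay, with recruitment compared at equal amounts of microtubule-bound fusion.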